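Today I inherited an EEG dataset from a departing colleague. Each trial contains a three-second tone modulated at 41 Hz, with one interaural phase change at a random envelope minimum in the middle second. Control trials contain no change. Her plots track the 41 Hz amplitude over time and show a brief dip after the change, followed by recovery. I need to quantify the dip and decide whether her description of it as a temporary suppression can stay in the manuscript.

Would anything make this reading misleading? If the phase switched at a steady rate, the resulting response could have a harmonic at the modulation frequency and enlarge that peak. I would then prefer modulation near 80 Hz for checking quality across conditions. Here each trial has just one change, so no such harmonic series exists, and brief suppression is the expected behavior.

I will align trials to the change, measure the dip's depth and duration against the preceding baseline, and compare matching control windows. Her description can stay.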